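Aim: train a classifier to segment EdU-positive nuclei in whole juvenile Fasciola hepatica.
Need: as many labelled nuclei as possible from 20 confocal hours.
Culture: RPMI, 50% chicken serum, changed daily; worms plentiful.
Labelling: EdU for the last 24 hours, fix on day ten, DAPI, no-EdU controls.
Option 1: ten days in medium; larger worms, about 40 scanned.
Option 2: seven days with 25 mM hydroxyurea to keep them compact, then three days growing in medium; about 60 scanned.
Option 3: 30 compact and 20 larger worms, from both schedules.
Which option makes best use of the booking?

Your figures work out to 30 minutes per larger worm and 20 per compact one. Sixty beats forty if the worms are interchangeable, but you are collecting labelled nuclei, so a compact worm must carry more than two thirds as many as a larger one for Option 2 to come out ahead.

Consider why it would be compact. Hydroxyurea inhibits ribonucleotide reductase and stalls DNA synthesis, and juvenile fluke growth depends on the proliferating stem cells that take up EdU. The treatment therefore saves scanning time by suppressing the very population you want to image. Untreated worms have ten days in serum to expand that population, whereas treated ones spend seven days with it arrested and possibly depleted.

The recovery period does count for something. EdU goes in two days after washout, so surviving cells may well be cycling again, and I wouldn't expect blank worms. A synchronised rebound could even raise the labelled fraction. However, a 24-hour pulse already catches many of the cycling cells in untreated worms, which limits that advantage, and resuming division doesn't mean making up a week of lost expansion. I can't put a number on the shortfall, but losing more than a third seems quite plausible. Prolonged replication stress also risks altering nuclear size and staining, which would make the training examples less like those in ordinary worms.

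Could the larger worms lose out through dim signal at depth? Somewhat, perhaps, but juveniles at this age are still small and fairly flat, and their extra volume is already in your time estimate. Supply is no constraint, and the no-EdU controls serve either schedule equally.

Mixing the groups can't improve the maximum yield, since Option 3 simply spends ten hours on each and lands halfway between them. Its variety would help if the classifier had to handle drug-treated worms, which isn't your stated aim. A comparative pilot would use scanning time to evaluate a treatment you don't otherwise need.

I would choose Option 1 and give the booking to the roughly 40 untreated worms.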